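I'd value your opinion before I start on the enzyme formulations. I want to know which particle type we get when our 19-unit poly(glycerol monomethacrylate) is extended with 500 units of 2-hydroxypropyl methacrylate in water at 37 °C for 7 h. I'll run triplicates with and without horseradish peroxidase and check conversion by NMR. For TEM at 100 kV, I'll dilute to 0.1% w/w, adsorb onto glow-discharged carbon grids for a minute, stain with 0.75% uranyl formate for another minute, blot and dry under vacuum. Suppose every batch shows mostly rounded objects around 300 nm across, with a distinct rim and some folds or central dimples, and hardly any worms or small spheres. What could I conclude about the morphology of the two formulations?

I'll start with what this composition should make. A 19-unit stabiliser is very short beside 500 units of water-insoluble poly(2-hydroxypropyl methacrylate), which favours bilayers, provided NMR confirms high conversion. Size helps too. A 500-unit chain is only roughly 125 nm long when fully stretched, and far shorter when coiled, so a 300 nm object is too large to be a simple spherical micelle.

Could staining and drying manufacture that appearance? Stain pools around solid particles and can give them a dark outline, so I wouldn't rely on a rim alone. Folds and central dimples are more telling, because they are what a hollow shell develops when it loses its water and collapses. To mislead me, the preparation would have to turn solid particles or worms into similarly sized, buckled shells in every batch, leaving hardly any of the originals. That seems very unlikely. Drying probably does flatten the objects, which affects their dimensions but helps reveal their hollowness.

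I also wonder about dilution and cooling from 37 °C, since shorter versions of these copolymers can change shape with temperature. With 500 hydrophobic units, however, chain exchange should be very slow, and rearrangement during ordinary grid preparation is unlikely.

I would therefore conclude that both formulations give predominantly vesicles, and that horseradish peroxidase at this loading does not change the particle type. I would report about 300 nm as the diameter of dried, collapsed vesicles, using light scattering if you need their size in water. The images don't establish whether the enzyme is inside or still active, but they are a sound basis for starting the formulation work.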